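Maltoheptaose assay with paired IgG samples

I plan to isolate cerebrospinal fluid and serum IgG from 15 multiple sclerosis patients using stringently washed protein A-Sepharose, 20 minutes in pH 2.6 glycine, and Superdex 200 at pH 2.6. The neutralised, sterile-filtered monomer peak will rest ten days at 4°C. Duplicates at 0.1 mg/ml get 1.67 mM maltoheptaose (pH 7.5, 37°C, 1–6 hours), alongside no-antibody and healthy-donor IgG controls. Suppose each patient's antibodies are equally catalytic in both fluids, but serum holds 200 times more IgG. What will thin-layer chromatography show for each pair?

The 200-fold difference in IgG abundance disappears when both preparations are adjusted to 0.1 mg/ml. Each reaction then contains about 0.67 μM antibody and a 2,500-fold excess of maltoheptaose, so the comparison measures activity per milligram of IgG.

The main alternative source of hydrolysis is ordinary amylase, since even traces could rival a slow catalytic antibody and could differ between fluids. To matter, however, it would have to survive several independent barriers. Washing protein A removes free enzyme, and pH 2.6 dissociates immune complexes and largely inactivates human amylase irreversibly. Gel filtration at that same pH separates the released 56–60 kDa enzyme from 150 kDa IgG before they can reassociate. Meaningful carryover is therefore unlikely, and healthy-donor IgG provides a further check.

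Acid could also damage the antibodies, but IgG generally tolerates brief exposure, monomer selection excludes aggregates, and the cold rest allows recovery. Both members of each pair receive the same treatment, so any remaining loss should affect them similarly.

Each patient's cerebrospinal fluid and serum lanes should therefore look essentially alike, with the maltoheptaose spot fading and shorter, faster-migrating sugars accumulating at the same rate over 1–6 hours. The extent of cleavage may differ between patients, and weakly active pairs may show only faint products. The no-antibody lane should retain intact substrate, and healthy-donor IgG should give little or no cleavage. Serum would have 200 times more antibody activity per millilitre of original fluid, but these plates will not display that difference.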